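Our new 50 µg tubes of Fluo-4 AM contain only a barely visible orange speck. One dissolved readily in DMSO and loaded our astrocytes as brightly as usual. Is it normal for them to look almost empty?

Yes, that's completely normal. Fifty micrograms is a tiny amount of solid, and it usually appears as an orange speck or a thin film. Since yours dissolved readily and loaded as brightly as usual, carry on using the batch.

Give each tube a quick spin before opening so the speck isn't lost in the cap, and let it reach room temperature first to keep moisture out. Adding 46 µl of anhydrous DMSO gives about a 1 mM stock.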